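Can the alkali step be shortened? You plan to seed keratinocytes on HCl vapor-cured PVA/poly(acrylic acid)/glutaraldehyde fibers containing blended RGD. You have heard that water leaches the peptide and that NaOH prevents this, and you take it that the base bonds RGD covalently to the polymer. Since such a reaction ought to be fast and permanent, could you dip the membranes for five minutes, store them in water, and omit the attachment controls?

How NaOH retains the peptide is unknown, so covalent bonding cannot justify a brief dip or prolonged wet storage. If the dip fails, RGD will leach and cells will clump or detach, with no visible fiber damage to warn you.

Use the treatment known to work: a first soak in 1 M NaOH lasting 12 hours at room temperature, then medium washes until the pH is steadily normal. A few hours after seeding, shake at 50 rpm for 10 minutes. Use the batch if it holds more cells than both NaOH-treated plain PVA and water-soaked RGD membranes.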